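Blue-native electrophoresis is meant to separate protein complexes intact, using a dye to give them charge. That dye can nevertheless split the head from ATP synthase. Assembly is then underestimated, and because only some samples suffer, no standard correction applies.

Filtration is meant to clean up baculovirus, a laboratory carrier of genes and proteins. Concentrated stocks emerge still delivering genes but may deliver far less protein, probably because their envelopes tear. Both methods can dislodge the very thing that the experimenter needs kept.

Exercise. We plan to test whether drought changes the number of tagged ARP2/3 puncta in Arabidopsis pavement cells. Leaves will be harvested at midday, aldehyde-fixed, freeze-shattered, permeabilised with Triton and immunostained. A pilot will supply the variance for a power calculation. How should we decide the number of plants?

Solution. First ask whether the pilot will count what the leaves contained. Triton stands where the dye and filter stood, with ARP2/3 as the detachable cargo. Counts may be low, perhaps unequally between treatments, and more plants would only measure the remnant more precisely.

ARP2/3 can wash out of aldehyde-fixed cells, although it survives 1% Triton in microsomes. Dye and filter can be omitted, but here the supported remedy is anchoring with the crosslinker MBS, and replacing Triton with saponin is unproven. Pre-fix for 20 minutes in 400 µM MBS, then fix for an hour in 200 µM MBS, 2% formaldehyde and 0.5% glutaraldehyde, both with 0.05% Triton. Permeabilise in 0.1% Triton. Include untagged and MBS-free controls, and calculate sample size from the variation between MBS-treated plants.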